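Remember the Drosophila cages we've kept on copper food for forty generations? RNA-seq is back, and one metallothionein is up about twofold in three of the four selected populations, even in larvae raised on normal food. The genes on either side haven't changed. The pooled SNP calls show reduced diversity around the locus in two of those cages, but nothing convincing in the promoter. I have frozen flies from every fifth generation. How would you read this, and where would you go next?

My best bet is a small tandem duplication of the metallothionein. That would explain twofold expression without copper, unchanged neighbors, and a sweep with no promoter SNP. MtnA duplications associated with metal tolerance occur in wild flies, so your founders may have carried one. An allele rising on several haplotypes could also explain the third cage's retained diversity.

I would work in this order:

1. Compare normalized read depth across the gene in selected and control pools, and look for outward-facing pairs and split reads. Your existing alignments could settle this in an afternoon.
2. If depth is flat, look for transposon insertions and indels, which SNP calls miss. Include the 3′ UTR, where a common MtnA deletion is associated with higher expression.
3. Confirm any candidate by PCR across the junction, adding ddPCR for copy number. Then genotype about 50 flies per cage from the earliest, middle and latest samples, filling in where frequency changes. A repeated rise only on copper would be strong evidence of selection.
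4. If nothing turns up, cross selected flies to controls and measure allele-specific expression in F1 larvae, using a transcribed variant. Imbalance points to a cis change such as an enhancer, while equal expression suggests a trans effect, perhaps through MTF-1, although that should raise other metallothioneins too.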